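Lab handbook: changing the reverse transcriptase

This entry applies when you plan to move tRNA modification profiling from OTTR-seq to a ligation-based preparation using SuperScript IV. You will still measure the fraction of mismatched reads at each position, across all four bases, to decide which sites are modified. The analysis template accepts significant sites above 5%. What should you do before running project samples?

1. Prepare unmodified transcripts with the new workflow. Archaeal OTTR-seq often gives significant rates above 5% at G and C positions lacking known modifications, and another enzyme may or may not share that tendency.
2. Calculate the fraction of well-covered control positions passing the template for each base separately, because pooling hides differences.
3. Retain 5% if every background falls well short of it, since raising it costs sensitivity.
4. Where G or C passes markedly more than A and U, trial 10% for that base and file weaker significant sites as candidates.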